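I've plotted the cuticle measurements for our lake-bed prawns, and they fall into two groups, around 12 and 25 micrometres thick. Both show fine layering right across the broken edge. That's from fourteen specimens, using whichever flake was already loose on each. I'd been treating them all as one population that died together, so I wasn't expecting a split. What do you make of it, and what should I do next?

My best bet is sampling. Loose flakes may come from different body parts or have split along the layers, and uneven breaks distort thickness. The layering doesn't show that they died together, because prawn moults can keep even the fine inner layers.

1. Remeasure three or four specimens per group at one spot, such as the side of the carapace, square to the surface. If the split disappears, it was sampling.
2. If it persists, embed and polish an attached chip from each to check for missing layers. Thin endocuticle alone doesn't establish a moult.
3. Check all fourteen under visible and 365 nm UV light for muscle or gut fill, indicating carcasses. If your beds routinely preserve muscle, a well-exposed empty body indicates a moult, especially with only the carapace displaced or missing. Leave unclear ones indeterminate.
4. Plot thickness against carapace length, in case the thin ones are simply smaller.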